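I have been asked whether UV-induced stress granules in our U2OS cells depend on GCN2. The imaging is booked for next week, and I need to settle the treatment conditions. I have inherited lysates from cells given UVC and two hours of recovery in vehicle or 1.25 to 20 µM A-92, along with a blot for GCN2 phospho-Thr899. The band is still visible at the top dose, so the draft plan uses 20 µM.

My granule counts will mean little if the dose is wrong. A-92 can stop GCN2 from phosphorylating eIF2α while Thr899 autophosphorylation continues, and excess drug can itself raise phospho-eIF2α. At 20 µM, I might provoke the response I mean to block.

Before imaging, I will repeat the series with and without UVC and measure R, the ratio of phospho-Ser51 to total eIF2α. The fraction of the response remaining is (R with UVC and drug − R with vehicle alone) / (R with UVC and vehicle − R with vehicle alone). I want the lowest dose that brings this near zero without lifting R in unirradiated cells, however dark the Thr899 band stays.

Labs differ on whether these readouts separate, so I will compare both in our cells and check that GCN2 knockdown gives similar eIF2α suppression and granule counts. If granules survive a dose that blocks the Ser51 rise, I will not add more drug, because some UV-induced granules form even after GCN2 is depleted.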